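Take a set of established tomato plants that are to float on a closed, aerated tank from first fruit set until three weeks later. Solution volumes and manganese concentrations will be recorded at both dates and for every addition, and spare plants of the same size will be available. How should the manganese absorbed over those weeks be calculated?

Let S be the manganese dissolved at the start, A all additions, and R the amount dissolved at the end. Whatever leaves the solution is either gained by the plants, U, or unaccounted for, X:

S + A − R = U + X.

The left side, depletion, equals uptake only when X is zero. In aerated floating tomato, X is just over half of depletion during early fruiting, so depletion is about double U. During vegetative growth, X is only about a seventh. What drives the difference remains unexplained, and no single multiplier will remove X.

One equation cannot give two unknowns, so U needs its own measurement:

U = Σ(dry mass × concentration) at the end − Σ(dry mass × concentration) at the start.

Harvest spare plants for the first date and tank plants for the second. Dry roots, stems, young leaves, mature leaves, flowers and fruit at 80 °C to constant mass, including any prunings. Weigh and analyze each, then scale to the tank.

Solution data alone establish only that U ≤ S + A − R, so calculate uptake from the two harvests.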